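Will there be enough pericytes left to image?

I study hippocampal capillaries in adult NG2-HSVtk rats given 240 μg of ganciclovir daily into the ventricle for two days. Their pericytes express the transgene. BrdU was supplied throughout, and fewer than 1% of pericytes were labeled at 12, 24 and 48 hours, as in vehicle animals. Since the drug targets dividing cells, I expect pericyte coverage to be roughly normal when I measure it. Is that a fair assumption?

Best answer: Yes. A low resting division rate misleads when deaths drive survivors to divide while ganciclovir is present. That probably explains why neighboring NG2 glia almost vanish on this schedule. Your pericytes, however, kept their low BrdU labeling throughout treatment, so they are not being recruited.

Use the ordinary estimate of control coverage × roughly 1, and proceed with imaging. Outcomes differ among labs, so confirm coverage against vehicle animals. Use a pericyte marker such as PDGFRβ alongside a vessel stain, because glial debris also stains for NG2.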